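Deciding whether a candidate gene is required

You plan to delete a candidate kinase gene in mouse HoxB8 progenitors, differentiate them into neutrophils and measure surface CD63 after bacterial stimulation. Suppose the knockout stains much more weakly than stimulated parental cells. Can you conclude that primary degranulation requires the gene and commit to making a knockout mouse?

The cells may release less, start lower or both. Several signaling knockouts, including BTK and PLCγ2, reduce CD63 on resting cells while preserving its proportional rise, so weak endpoint staining cannot settle the question.

To distinguish these possibilities, run both lines with and without bacteria on three independent occasions. Take secreted myeloperoxidase (MPO) and CD63 from each well, which matches the dose and reveals any split between marker and cargo. Tabulate stimulated-to-resting ratios and stimulated-minus-resting differences, since a preserved ratio can mask a reduced response. For each assay, the fractional defect is 1 − (knockout difference/parental difference).

If the knockout starts low, stain it after permeabilization. A total equal to or above the parent's excludes a lack of CD63, provided the parent is distinctly above background. Repeat with an independent knockout to guard against a clonal quirk.

Proceed to the mouse if both assays show a comparable, substantial defect. If they disagree beyond noise, test elastase, because MPO's narrow range may overlook residual secretion, and proceed only if cargo release is impaired.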